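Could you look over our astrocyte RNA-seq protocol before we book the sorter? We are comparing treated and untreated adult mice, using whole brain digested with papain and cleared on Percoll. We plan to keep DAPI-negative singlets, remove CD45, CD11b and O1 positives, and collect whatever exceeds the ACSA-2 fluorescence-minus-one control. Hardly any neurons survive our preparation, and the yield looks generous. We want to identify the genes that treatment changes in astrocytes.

Your threshold sits at background, so it admits ACSA-2-intermediate events. These supply neuronal and endothelial RNA despite your exclusions. Neuron death is no safeguard, because fragments lacking nuclei can register as live singlets.

Gate the high and intermediate populations separately, refine the boundary using their distinct forward and side scatter, and collect only the high cells in both groups. Beforehand, compare strict, permissive and unsorted samples by qPCR for Snap25 and Pecam1. Both should be very low after strict sorting; otherwise, tighten further. Accept that some dim astrocytes may be lost.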